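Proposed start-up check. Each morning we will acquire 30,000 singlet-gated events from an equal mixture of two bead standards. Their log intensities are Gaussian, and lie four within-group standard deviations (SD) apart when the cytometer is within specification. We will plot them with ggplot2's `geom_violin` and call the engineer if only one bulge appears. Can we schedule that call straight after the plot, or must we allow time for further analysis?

Comments. Doublets could confuse the picture, but the singlet gate deals with them. The decision also relies on counting peaks after smoothing, which can erase a narrow gap. Default `vioplot` can merge groups about 2.5 SD apart, probably for that reason.

Such merging requires smoothing that is broad relative to the gap. You are using ggplot2's violin, which resolves equal Gaussian groups at this sample size even near 2.5 SD. At four, it will show both clearly, so a single bulge means that the run is out of specification. No further analysis time is needed.

1. Acquire and gate the beads.
2. Plot log intensity with `geom_violin`.
3. If there is one bulge, call the engineer straight away.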